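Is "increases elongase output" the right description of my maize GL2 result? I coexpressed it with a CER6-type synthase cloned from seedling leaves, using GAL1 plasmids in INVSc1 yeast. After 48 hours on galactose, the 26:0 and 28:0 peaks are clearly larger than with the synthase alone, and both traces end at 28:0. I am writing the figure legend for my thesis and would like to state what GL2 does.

**Best answer:** Hold the legend, because your induction conditions may be hiding an elongation cycle. Maize pairs that stop at 28:0 under GAL1 can make 30:0 when expressed constitutively. Keep your diploid, move both genes behind GPD on high-copy plasmids, and grow in selective glucose for 72 hours at 30°C. Change promoter, sugar and time together, since the decisive factor is unknown. Using a standard, look for 30:0 absent from empty-vector and both single-gene controls, then check another wild-type diploid. Until then, state your conditions and call the length limit provisional.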